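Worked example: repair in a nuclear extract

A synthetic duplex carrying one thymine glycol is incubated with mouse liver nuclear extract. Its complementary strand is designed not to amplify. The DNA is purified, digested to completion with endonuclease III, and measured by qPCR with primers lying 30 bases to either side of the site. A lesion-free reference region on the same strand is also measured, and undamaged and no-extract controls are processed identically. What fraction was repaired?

The flanking primers are suitable, and ordinary relative quantification applies. Such primers give troublesome background when thymine glycol remains in the template, because Taq sometimes copies through it. That situation calls for non-proofreading Taq and a primer ending one nucleotide past the lesion.

Here, however, the DNA was fully digested with endonuclease III, which removes thymine glycol and cuts the strand at that position. Unrepaired strands no longer connect the two primer sites, so there is no lesion to read through. Fully repaired strands survive and amplify.

For each sample, take ΔCt = Ct(test) − Ct(reference), and subtract the undamaged control's ΔCt to obtain ΔΔCt. If both amplicons double efficiently, the intact fraction is f = 2^(−ΔΔCt). Apply the same calculation to the damaged no-extract control to find any residual background b, which should be close to zero, and report (f − b)/(1 − b). This is the proportion of recovered molecules in which the extract both replaced the base and sealed the strand. No change of primers is needed.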